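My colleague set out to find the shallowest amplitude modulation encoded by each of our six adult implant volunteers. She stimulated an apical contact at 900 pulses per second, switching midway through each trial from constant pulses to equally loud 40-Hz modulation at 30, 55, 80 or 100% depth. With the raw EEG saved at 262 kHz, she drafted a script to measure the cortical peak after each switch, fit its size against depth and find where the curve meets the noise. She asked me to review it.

I advised replacing the response being measured. The change response tends to vanish below full depth even when encoding continues. Her curve would rest mostly on noise, making thresholds too high or impossible to determine.

The modulated halves of her trials allow a better test through the 40-Hz steady-state response, which requires locking to the envelope. She should take the mastoid opposite the implant against Cz and, before filtering, interpolate from 100 µs before each pulse to 900 µs after its onset.

Leftover artifact can also test significant, so each volunteer needs additional five-minute, full-depth recordings at 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag in degrees against frequency, divided by 360, gives latency in seconds. Neural activity takes 30–50 ms, whereas a value near zero makes that volunteer unmeasurable.

She can then apply Hotelling's T² to the segments' complex 40-Hz Fourier coefficients. The shallowest depth with p < 0.05 is an upper bound on encoding threshold, although it is not a validated perceptual threshold.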